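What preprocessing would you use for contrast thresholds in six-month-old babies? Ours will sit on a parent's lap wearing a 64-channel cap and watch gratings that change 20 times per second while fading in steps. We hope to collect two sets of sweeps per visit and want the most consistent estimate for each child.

Analyze the same recordings twice, once with the usual whole-head average and once subtracting the mean of O1, O2, Oz, POz and Iz from every channel. In healthy young adults, the whole-head average gives lower z-scores and less repeatable within-session thresholds than this cluster, Oz included, but that advantage is not established in babies.

Compare the 20 Hz z-scores, the number of failed threshold estimates and the agreement between your two sets. If the cluster raises z-scores with agreement at least as good, adopt it. Otherwise, keep the whole-head average.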